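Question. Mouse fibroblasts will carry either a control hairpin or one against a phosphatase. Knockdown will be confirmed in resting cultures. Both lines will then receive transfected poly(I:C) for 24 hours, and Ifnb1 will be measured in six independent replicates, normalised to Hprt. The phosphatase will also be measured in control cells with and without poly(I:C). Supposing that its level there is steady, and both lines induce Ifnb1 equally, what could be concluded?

Model answer. The design establishes a difference between groups in one condition and tests its consequences in another. If the change of condition erases that difference, the comparison is between nearly equivalent groups, and tends toward no effect. Replication makes such a result more precise without making it more informative.

Here, the phosphatase is never measured in stimulated knockdown cells. Equal induction could mean that it is dispensable, or that it was no longer depleted. Choosing the first reading could discard a real suppressor.

The steady level in controls does not decide the matter. A stimulus such as poly(dA:dT) can partly or fully restore an shRNA-silenced transcript in 24 hours without altering it in control cells. That evidence comes from human cancer cells and has no established mechanism, so the same behaviour in fibroblasts needs checking.

No conclusion about the phosphatase is yet justified. Measure its mRNA in the harvested samples from both lines, mock and stimulated. If the fraction remaining rose from 0.2 to 0.9, for example, an 80% knockdown would have become a 10% one. The null would then be inconclusive, and the test should be repeated with a knockout or a selective inhibitor.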